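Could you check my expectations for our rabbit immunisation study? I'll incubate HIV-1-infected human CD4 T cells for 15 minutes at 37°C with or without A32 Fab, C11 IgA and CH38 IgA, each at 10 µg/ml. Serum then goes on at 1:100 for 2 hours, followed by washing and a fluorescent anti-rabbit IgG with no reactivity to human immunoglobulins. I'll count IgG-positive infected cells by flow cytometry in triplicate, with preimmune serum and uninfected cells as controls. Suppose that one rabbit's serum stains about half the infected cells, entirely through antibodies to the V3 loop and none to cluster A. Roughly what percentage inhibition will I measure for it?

The first thing I notice is that your blockers are a Fab and two IgAs, all human, so the anti-rabbit IgG won't see them. They can lower the signal only by keeping rabbit antibody off the cells.

Could they do that regardless of epitope? They would have to cover V3 or remove Env from the surface. But they bind the cluster A region on the gp120 inner domain, away from V3, and fifteen minutes of preincubation is unlikely to clear much Env. A total of 30 µg/ml is an ordinary staining concentration, and it won't coat cells indiscriminately. Competition for Fc receptors isn't a plausible route either, since CD4 T cells have very few and this serum is binding through its antigen sites.

So the V3 antibodies should bind about equally well either way, with roughly 50% of infected cells positive in both conditions. That gives about 0% inhibition, with replicates scattering perhaps ten points to either side, including slightly negative values. You would correctly read this rabbit as having no detectable cluster A response.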